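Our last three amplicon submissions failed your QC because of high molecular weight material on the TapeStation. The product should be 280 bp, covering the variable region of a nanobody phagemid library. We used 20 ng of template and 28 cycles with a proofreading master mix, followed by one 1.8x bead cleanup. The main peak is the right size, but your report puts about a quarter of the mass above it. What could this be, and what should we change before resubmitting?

The likeliest cause is overcycling. With 20 ng of phagemid, the reaction plateaus well before cycle 28, and different library members then anneal through their shared ends, forming bubbled heteroduplexes that migrate slowly. A sharp peak at several kilobases would instead suggest that the polymerase is copying around the whole phagemid. Template carryover alone is unlikely to account for a quarter of the mass, and 1.8x beads retain all of these.

1. Check the trace, then dilute some product tenfold into fresh mix with primers and run two or three cycles. Heteroduplexes should collapse into the 280 bp peak, while true long products will remain.
2. Repeat from the phagemid, keeping 10 to 20 ng to preserve diversity. Compare 10, 12 and 15 cycles and use the fewest that give enough product, pooling replicates if needed.
3. Limit extension to 10 to 15 seconds. If a kilobase-sized peak persists, cut the template in the backbone first.
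4. If long DNA remains, add 0.6x beads, keep the supernatant, and bring it to 1.2x in total to recover the amplicon. Gel purification is the fallback.

Please resubmit the fresh, low-cycle product, with a trace if possible. Reconditioning may get the old samples through QC, but it won't undo the chimeras and abundance bias that overcycling causes.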